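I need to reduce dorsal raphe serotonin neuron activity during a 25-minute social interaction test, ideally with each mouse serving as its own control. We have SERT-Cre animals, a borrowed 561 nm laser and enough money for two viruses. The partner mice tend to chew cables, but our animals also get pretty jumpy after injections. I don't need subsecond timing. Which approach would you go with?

I'd use the inhibitory DREADD hM4Di with an oral agonist, which avoids both cables and injections.

1. Buy AAV-hSyn-DIO-hM4Di-mCherry and a matching DIO-mCherry control. Inject about 500 nl into dorsal raphe, angled 20 degrees to miss the sinus, and allow three to four weeks.
2. Train mice to drink diluted condensed milk from a pipette for several days.
3. Give deschloroclozapine in the milk 30 minutes before testing, piloting 0.1 to 0.3 mg/kg.
4. Counterbalance drug and vehicle in both groups, at least three days apart, with a new partner each time.

Score locomotion too, and confirm inhibition with slice recordings or Fos. If deschloroclozapine is unavailable, oral CNO at 3 to 5 mg/kg works. I'd only use the laser, with halorhodopsin, if you needed reversal within a session.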